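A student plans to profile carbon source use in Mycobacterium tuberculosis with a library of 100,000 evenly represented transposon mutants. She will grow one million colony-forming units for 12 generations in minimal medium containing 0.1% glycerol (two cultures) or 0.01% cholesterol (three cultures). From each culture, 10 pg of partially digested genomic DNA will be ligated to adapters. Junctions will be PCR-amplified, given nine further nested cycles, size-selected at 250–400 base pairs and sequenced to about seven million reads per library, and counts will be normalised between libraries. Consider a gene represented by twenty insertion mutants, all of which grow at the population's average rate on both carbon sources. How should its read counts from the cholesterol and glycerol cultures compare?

Twenty mutants among 100,000 make up one five-thousandth of the pool. Since they grow at the average rate, that share should hold on both carbon sources, corresponding to about 1,400 of seven million reads. Obtaining that count depends on enough molecules surviving every sampling step.

The inoculum is adequate. One million colony-forming units includes about 200 cells carrying insertions in this gene, giving sampling noise of roughly 7%. Twelve generations expands the culture to about four billion cells without materially changing that share.

The DNA input is far more restrictive. A 4.4 Mb genome weighs about 4.8 fg, so 10 pg contains only about 2,100 genomes, each with one insertion. At most about 2% of the library's mutants can therefore enter a ligation. The expected number of genomes from all twenty mutants combined is about 0.4. By Poisson sampling, roughly 66% of libraries will contain none, 28% will contain one and 7% will contain more.

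Each recovered genome would then yield about 3,300 reads on average, even with perfect recovery. Partial digestion, ligation and size selection make matters worse. If roughly a tenth of the junctions survived, the gene would be absent from about 96% of libraries and receive tens of thousands of reads in the rest. PCR and deep sequencing only recopy the molecules present, and normalisation cannot restore missing ones.

The counts will therefore not show a dependable 1:1 ratio, despite equal fitness. Most libraries, quite possibly all five, will give zero for this gene, and any that capture it will give thousands of reads or more, falsely suggesting a carbon source preference. The student should ligate roughly 1 µg of DNA, about 200 million genomes, and carry ample template into PCR. The gene should then give similar counts, around 1,400, in both media.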